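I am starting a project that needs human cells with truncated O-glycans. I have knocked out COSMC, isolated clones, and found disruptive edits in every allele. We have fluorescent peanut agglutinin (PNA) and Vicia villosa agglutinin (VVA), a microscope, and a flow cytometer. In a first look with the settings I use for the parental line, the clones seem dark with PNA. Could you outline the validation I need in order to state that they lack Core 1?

Plan for the possibility that they still make some. COSMC is often called the only chaperone for the Core 1 synthase, C1GALT1, but the presumed pseudogene COSMC2 appears to provide a weak backup. Perfect editing can thus leave real Core 1 that your parental settings would miss.

1. Make a C1GALT1 knockout in the same line. This is your most valuable control, because it shows how much PNA binds without Core 1. Add no-lectin and sugar-competition samples, but remember that competition establishes only that binding involves carbohydrate.
2. Treat all the lines with neuraminidase to uncover Core 1 masked by sialic acid, then stain with PNA and VVA. Expect bright VVA in your clones, which demonstrates Tn but cannot prove complete truncation.
3. Compare the clones with the controls on the cytometer, or take longer exposures that are identical across samples. From unsaturated readings, calculate (clone − background) / (parent − background), using the synthase knockout as background. Report this as relative PNA binding, since it is not the proportion of extended glycans.
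4. Look at how the signal is spread. A handful of cells at parental brightness suggests a mixed culture. Weak staining throughout fits cross-reactivity or compensation, and an excess over the synthase knockout favors compensation.
5. If there is an excess, knock out COSMC2 in a clone, choosing guides and genotyping primers that discriminate between the two genes. A drop to background implicates COSMC2. As a further check, expressing it in PNA-negative, COSMC-deficient cells that retain C1GALT1 should bring back some staining.

The case for COSMC2 rests on lectin staining in few cell lines, and it should not contribute where it is unexpressed. You would need mass spectrometry to learn how much Core 1 remains and on which proteins.

Until you have the controls, say "strongly reduced" and note that COSMC2 may support residual synthesis. If the project requires absence, use a verified knockout of C1GALT1 or of both chaperones.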